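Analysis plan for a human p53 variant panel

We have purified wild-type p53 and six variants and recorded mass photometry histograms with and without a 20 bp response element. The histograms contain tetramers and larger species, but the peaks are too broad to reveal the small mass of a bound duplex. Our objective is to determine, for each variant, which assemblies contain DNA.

Because mass alone leaves occupancy unresolved, our primary readout will be probe fluorescence at each oligomer's position on an SDS gel. Gently fixed p53 retains short duplexes during separation, even though glutaraldehyde has little reactivity towards them.

Reactions containing infrared-labelled DNA will receive 0.025% glutaraldehyde for 20 minutes and be run unheated at 4°C. We will overlay the dye scan on a subsequent protein stain and score the tetramer, near 260 kDa, and each higher band. Unfixed, probe-only and binding-defective controls will verify retention. Its efficiency is unknown, so we will not estimate affinities.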